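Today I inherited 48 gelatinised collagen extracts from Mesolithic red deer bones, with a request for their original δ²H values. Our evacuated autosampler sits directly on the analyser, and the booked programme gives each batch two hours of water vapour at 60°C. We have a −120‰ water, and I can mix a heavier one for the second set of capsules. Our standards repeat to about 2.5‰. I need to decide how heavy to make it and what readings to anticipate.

The natural first move is to take the published 17–25% exchangeable hydrogen and trim it to perhaps 12% for our mild conditions. Waters 250‰ apart would then promise a 30‰ split. But I would be starting from mostly offline figures, which may include re-adsorbed moisture. For our online arrangement I should start from about 6%, roughly 5–10%. That leaves just 15‰, uncomfortably small given our precision.

I will therefore mix the heavy water to +930‰. The 1050‰ gap should split my pairs by about 63‰, and I will not lengthen the programme when I see so little.

For each deer I will calculate f = split/(1050α), recording my fractionation factor as α = 1. The light aliquot then gives the non-exchangeable value as (δtotal + 120f)/(1 − f).

Other laboratories do not uniformly find 6%, so I will try a few pairs first, alongside keratin, caffeine and sealed waters. Near zero, I will inspect vapour delivery. Well above 11%, I will look for dampness or contamination.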